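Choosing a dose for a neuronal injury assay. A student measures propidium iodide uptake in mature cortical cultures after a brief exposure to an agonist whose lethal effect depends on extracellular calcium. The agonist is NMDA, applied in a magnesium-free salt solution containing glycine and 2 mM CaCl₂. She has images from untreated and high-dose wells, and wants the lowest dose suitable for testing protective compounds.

A requirement for calcium does not by itself call for a special order of addition. Order matters when calcium can also take the stimulus out of solution. Farnesyl pyrophosphate is such a stimulus, and less is needed if cells receive it in calcium-free saline about 10 minutes before calcium is supplied.

NMDA, however, is a water-soluble amino acid derivative that remains dissolved with 2 mM calcium at working concentrations. There is no precipitated material to recover, and withdrawing calcium would only disturb the neurons. The student should run an ordinary titration with calcium present throughout.

1. Choose cultures of the same age and density, since sensitivity changes as neurons mature. Save their conditioned medium for the recovery period.
2. Rinse gently into the usual exposure solution, including its calcium and glycine. Continue to omit magnesium, which blocks the receptor channel.
3. Prepare NMDA in that same solution. A series of 0, 10, 30, 100 and 300 µM is a reasonable starting range.
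4. Expose all wells for the same interval used previously. Include a high dose with an antagonist such as MK-801 to confirm that injury depends on the receptor.
5. Wash out the agonist, restore the conditioned medium, and return the cultures to the incubator for a fixed period, commonly about a day.
6. Stain with propidium iodide and a membrane-permeant nuclear dye, and image every well with identical settings.
7. Divide the number of propidium-positive nuclei by the total, and compare each dose with the zero-dose wells, which underwent the same washes.
8. Repeat with independent cultures, and select the lowest dose that causes clear, reproducible, submaximal death.

The resulting curve can be read at face value, because the concentration pipetted is the concentration in solution. Protective compounds can then be tested under the same conditions.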